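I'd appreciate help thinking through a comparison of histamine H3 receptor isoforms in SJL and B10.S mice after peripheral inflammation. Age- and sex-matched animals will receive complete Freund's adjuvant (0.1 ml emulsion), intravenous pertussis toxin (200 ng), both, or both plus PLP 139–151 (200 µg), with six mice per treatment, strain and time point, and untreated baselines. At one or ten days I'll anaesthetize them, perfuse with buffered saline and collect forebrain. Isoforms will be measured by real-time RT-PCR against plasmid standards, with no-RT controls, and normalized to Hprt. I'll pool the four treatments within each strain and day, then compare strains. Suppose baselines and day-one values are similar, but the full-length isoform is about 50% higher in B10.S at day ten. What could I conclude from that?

The pool includes one arm that differs sharply between strains. PLP 139–151 with adjuvant and pertussis toxin brings SJL mice to around the onset of autoimmune encephalomyelitis at day ten, whereas B10.S mice are resistant. Could neuronal changes or infiltrating cells in that arm create the whole difference?

It supplies only a quarter of the animals. With arithmetic means and the other arms equal, even complete loss of the transcript in those SJL mice would make B10.S only about 33% higher. Reaching 50% through that arm alone would instead require roughly a tripling in B10.S. A difference spread across several treatments is more plausible.

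Provided the confidence interval excludes no difference, you can conclude that the strains diverge in forebrain full-length H3 receptor mRNA, relative to Hprt, between one and ten days after inflammatory challenge, averaged across treatments. Fit strain, treatment, day and their interactions to see which stimuli contribute. Comparing each strain with its baseline will show whether B10.S rose or SJL fell, and isoform ratios will show whether the change is isoform-specific.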